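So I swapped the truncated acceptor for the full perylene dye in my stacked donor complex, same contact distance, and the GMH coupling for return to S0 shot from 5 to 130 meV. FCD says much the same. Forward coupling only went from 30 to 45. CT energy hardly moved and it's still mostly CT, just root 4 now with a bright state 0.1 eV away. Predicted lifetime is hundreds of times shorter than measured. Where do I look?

Look first at mixing with that bright state. A mostly CT root can borrow enough perylene transition dipole for two-state GMH to mistake it for coupling to S0. The large gap to S0 multiplies the error, so return can suffer far more than the forward step. Your 26-fold increase makes recombination about 680 times faster, which is about your whole discrepancy. Two-state FCD can be inflated by the same mixing, so agreement doesn't clear either result. The effect isn't universal, so check it in your complex:

- Check the CT transition dipole in your existing output. A large component along the perylene long axis, rather than across the stack, indicates borrowing. Projecting onto the charge-transfer direction gives a quick partial correction.
- Run multistate GMH or FCD with S0, the CT state and the bright state, rediagonalizing within the neutral block. Then add the other lower roots and a few higher ones until the coupling settles. Take the forward coupling from this calculation too.
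- Shift the gap with a small field along the stack. A two-state coupling that falls sharply as the CT and bright states separate supports mixing. Follow states by character, since the roots will reorder.

If the multistate value stays near 130 meV, the full dye may really have different orbital overlap, even at the same distance. Compare the two acceptor LUMOs, sample slips of 0.5 to 1 Å and modest twists, and average the squared couplings over accessible geometries. Constrained DFT with configuration interaction is a useful fallback if the diabatization won't settle.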